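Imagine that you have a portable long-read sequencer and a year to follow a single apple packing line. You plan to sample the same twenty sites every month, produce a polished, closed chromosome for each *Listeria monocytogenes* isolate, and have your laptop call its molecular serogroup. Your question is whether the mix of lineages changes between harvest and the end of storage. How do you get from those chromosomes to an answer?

Many of you will want to see IIb on the screen and write down lineage I. For most IIb clones on an apple line, you would be right. But there are lineage III strains, sequence type 1512 among them, that carry ORF2819 and receive that very same call.

Does a closed chromosome protect you? It does not. The marker is truly present, so a perfect assembly gives you IIb as well. Now think about your time series. If such a strain becomes more frequent in spring, you will announce a rise in lineage I when it is lineage III that has risen.

So use more of the chromosome. Call alleles across the core genome, for your isolates and for references from each of the four lineages. Count the allele differences for every pair, build a neighbor-joining tree, and see which references each isolate joins. Keep the marker pattern as its own piece of information. When a IIb isolate sits on the lineage III branch, put it in that month's lineage III total.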